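No plaques, a phage biologist might assume, means no infection. Yet those clear spots in a bacterial lawn form only when infection travels outward through agar, round after round. Some phages cannot manage this on a given bacterium, although their numbers rise when the two are mixed in broth.

An immunologist can be equally misled by T cells that make almost no TNFα, a signalling protein, on meeting normal cells. The T cells may still be releasing their killing granules, a response that probably needs less prompting. Both tests ask more of their subjects than the investigator meant to ask.

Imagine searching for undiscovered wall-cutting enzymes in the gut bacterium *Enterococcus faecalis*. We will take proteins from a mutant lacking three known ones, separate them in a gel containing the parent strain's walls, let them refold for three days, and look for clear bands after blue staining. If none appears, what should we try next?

This test, too, asks for a finished job, and so overlooks partial work. Cutting bonds is like producing a few phage offspring or releasing granules. Making a band, like making a plaque or TNFα, takes more: the wall must come apart. A tightly cross-linked mesh probably withstands scattered cuts, and we might abandon the search with an active enzyme sitting in the gel.

Those other fields change the measurement. Here we can keep it and weaken the mesh, because an enzyme hidden on normal walls can show up on a less cross-linked mutant, though the evidence covers just one enzyme. Simply trying another strain may make matters worse. Use the same strain lacking its three class A penicillin-binding proteins, which help build the wall. Autoclave young, growing cells, and strip the attached polymers from half with acid, a treatment that assists some enzymes and defeats others. Cast each half at about 0.2% weight/volume, and compare with parental cells prepared the same way.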